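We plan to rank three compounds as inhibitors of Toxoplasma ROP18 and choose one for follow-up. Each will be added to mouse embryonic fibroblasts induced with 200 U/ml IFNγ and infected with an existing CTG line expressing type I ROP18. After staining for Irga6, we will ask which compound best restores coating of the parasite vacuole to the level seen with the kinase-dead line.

The ranking will be based on cells induced with 0.3 U/ml IFNγ, with 200 U/ml retained as a secondary condition. A compound can only be seen to restore Irga6 if ROP18 has measurably lowered it. In CTG-infected fibroblasts, that reduction is largest at 0.3 U/ml and undetectable above about 3 U/ml. At 200 U/ml, an excellent inhibitor would look like an inert compound.

Active ROP18, ROP18-D394A and empty-vector lines will each receive vehicle or compound. We will measure Irga6 intensity on about 40 vacuoles per condition and report the positive fraction beside it. Counts alone could miss a rescue, since a thin coat and a restored coat both score as positive.

Using mean intensities, rescue will be calculated as (T − V)/(D − V). Here T is the active line with compound, V is the active line with vehicle, and D is the kinase-dead line with vehicle. Once V is confirmed to lie clearly below D, we will advance the compound giving the greatest rescue at 0.3 U/ml without altering loading on the control lines.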